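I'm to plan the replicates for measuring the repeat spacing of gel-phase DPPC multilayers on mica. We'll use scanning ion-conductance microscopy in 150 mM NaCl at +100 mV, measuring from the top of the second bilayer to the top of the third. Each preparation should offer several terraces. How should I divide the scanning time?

This is a height inferred from an electrical signal, and indirect scores can reward properties other than the intended one. That requires the property to differ between the things compared. With lipid against mica, charge does: the pipette's standoff peaks near neutrality and falls for either sign, so even averaging opposite biases leaves a false height. Their difference mainly measures charge contrast.

But my step has DPPC on both sides. The charges match, the standoffs cancel, and what remains is the spacing I want.

I can therefore plan ordinary replication at the one bias. I'll pilot three independent preparations, measure several terraces in each, and treat each preparation's mean as one observation. Their spread will tell me how many more to make, and the remaining time goes to those.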